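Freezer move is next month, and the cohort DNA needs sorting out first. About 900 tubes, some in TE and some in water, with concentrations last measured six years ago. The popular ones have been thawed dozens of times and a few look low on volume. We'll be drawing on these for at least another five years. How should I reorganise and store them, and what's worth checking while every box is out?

I'd split each sample into an archive at -80°C that is rarely touched and a working stock that takes all the handling. Use 2D-barcoded screw-cap tubes with gaskets, and put the archive in two separate freezers where volume allows. Keep working stocks at a standard concentration, say 20 ng/µl, at 4°C for a few months' use, with spare aliquots at -20°C.

Low-EDTA TE (10 mM Tris pH 8, 0.1 mM EDTA) suits most uses. Leave the existing TE samples as they are, and buffer the water ones with a 10x stock, since unbuffered DNA degrades more readily.

Do everything in one thaw, a box at a time. Mix gently, spin down, check the label and cap, estimate volume, and requantify with a plate-based dye assay such as PicoGreen. Low tubes may have evaporated rather than been used up, so add buffer to any that look dry and leave them overnight at 4°C before measuring.

Check integrity by gel or TapeStation on about 50, favouring water stocks and heavily thawed tubes, and widen the check if those smear. Degraded samples usually still work for short PCRs, so flag them and keep them.

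Record position, buffer and remaining mass as you go, and photograph each box. On the day, move them on dry ice into a freezer already at temperature.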